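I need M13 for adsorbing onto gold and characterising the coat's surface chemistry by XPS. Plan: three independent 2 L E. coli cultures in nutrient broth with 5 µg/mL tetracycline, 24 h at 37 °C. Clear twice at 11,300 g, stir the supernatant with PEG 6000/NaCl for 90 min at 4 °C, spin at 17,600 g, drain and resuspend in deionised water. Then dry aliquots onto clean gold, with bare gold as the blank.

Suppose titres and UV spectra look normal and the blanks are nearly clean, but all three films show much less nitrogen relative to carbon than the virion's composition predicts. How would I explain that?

Nothing after the precipitation removes PEG, which contains carbon and oxygen but no nitrogen. Could enough remain to matter? A drained pellet retains liquid containing typically a few percent PEG, all of which stays on drying. XPS samples only the outer 5–10 nm, so even a thin coating lowers N/C substantially. Titres and UV barely register PEG, and the clean blanks argue against airborne carbon.

Residual PEG is therefore the likeliest explanation, and these films won't represent the coat. Look for excess C–O near 286.5 eV relative to amide carbon near 288 eV. Purify by repeated isoelectric precipitation, or CsCl banding and dialysis, then confirm that N/C rises.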